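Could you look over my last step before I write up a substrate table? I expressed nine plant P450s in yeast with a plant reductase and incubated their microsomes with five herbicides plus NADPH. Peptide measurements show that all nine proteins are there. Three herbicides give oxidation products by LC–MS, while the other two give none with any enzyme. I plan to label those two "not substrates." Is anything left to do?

Hold off on those two labels. Nothing in your panel shows that microsomes can reveal oxidation of either compound. The three successes validate only those three herbicides, and the peptides establish only that protein was made.

Some P450s look inactive on pinoxaden or clodinafop as microsomes, yet oxidize a little of each in living yeast. Longer exposure might explain this, but the idea is untested, so check your compounds directly.

1. Induce all nine strains and an empty-vector strain.
2. Add each unresolved herbicide to separate cultures and incubate for 24 hours.
3. Compare the supernatants by LC–MS, looking for even small oxidation peaks above the empty-vector background.
4. Wherever an enzyme is known to oxidize one of these herbicides, run it on that herbicide in both formats. Without one, report a second blank as "not detected, no positive control available."

Keep microsomes in future screens, because cells have blind spots too. Nicosulfuron can be missed in culture and still be hydroxylated by microsomes given NADPH. Finally, enter any culture positives as turnover only, since feeding gives no specific activity.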